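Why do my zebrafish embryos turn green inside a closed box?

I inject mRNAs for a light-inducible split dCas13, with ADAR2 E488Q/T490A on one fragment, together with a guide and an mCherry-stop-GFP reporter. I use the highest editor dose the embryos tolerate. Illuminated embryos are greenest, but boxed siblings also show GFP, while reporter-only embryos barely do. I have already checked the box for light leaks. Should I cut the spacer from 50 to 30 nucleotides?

Try leaving the guide out first. Your deaminase is active regardless of light, and a hyperactive one at high dose can repair stop codons on its own. E488Q/T490A tends to give more background along with more induced editing. Cutting the spacer could dim your lit embryos while barely changing the boxed ones.

Measure GFP/mCherry in five groups, keeping deaminase expression constant: reporter only (R), plus the ADAR2 fragment (A), plus that fragment and guide (G), everything boxed (D), and everything lit (L). Roughly, A−R is unguided editing, G−A comes from the guide, and D−G comes from fragments joining in darkness. A non-targeting guide and an unrelated ADAR2 fusion make useful cross-checks.

If (A−R)/(D−R) is most of the leak, compare wild type and E488Q with your mutant, and take the best L/D that edits enough. Test a lower dose too. Blame the guide or split site only if its term is sizable.

This pattern comes from transfected reporters, so let your embryos decide. Confirm by RT-PCR sequencing, dividing the guanosine peak by adenosine plus guanosine.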